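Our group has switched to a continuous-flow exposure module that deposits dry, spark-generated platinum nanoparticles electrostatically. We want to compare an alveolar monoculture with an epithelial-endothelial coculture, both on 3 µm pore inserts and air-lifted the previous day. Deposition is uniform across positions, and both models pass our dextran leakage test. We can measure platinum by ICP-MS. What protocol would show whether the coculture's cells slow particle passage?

Even a dry aerosol lands in liquid that the cells have made, and your two models may maintain very different amounts. Equal deposition would then give unequal concentrations and distances to the cells. A delay caused by deeper liquid could be wrongly credited to the endothelium, so the depth measurement matters most here.

1. Set aside about ten inserts per model, and keep them out of the dextran test, which adds apical liquid. Air-lift all inserts identically and note the time. Gently scrape away stray cells underneath, unless you deliberately seeded that side.

2. When exposure would begin, pipette the liquid off the spares without rinsing and measure it. Depth in µm equals 10 × volume (µL) / area (cm²). Report the mean and standard deviation. Layers under about 10 µm need confocal imaging or an upper bound.

3. With no droplets arriving, there is no nebulized depth to add, but check on sham-exposed spares that the airflow leaves depth unchanged. For each model, starting concentration in µg/mL is 10 × dose (ng/cm²) / depth (µm).

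4. Try several doses. Pick one with quantifiable basal platinum in the range where the fraction crossing stays constant in both models. Thin layers concentrate particles and may encourage agglomeration.

5. Straight after exposure, wash the undersides and move the inserts to fresh plates, since aerosol can bypass the cells.

6. At about 2 and 24 hours, collect two apical rinses, the cells and the basal medium as three separate fractions. Compare their total with deposition in empty wells.

7. Look for longer apical retention followed by catching up in the model with deeper liquid. If you see it, equalize or vary depth, retest the barrier, and check whether the delay follows depth.

That last test is needed because the evidence for a depth effect is limited and does not establish cause. You cannot simply divide it out with a correction factor.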